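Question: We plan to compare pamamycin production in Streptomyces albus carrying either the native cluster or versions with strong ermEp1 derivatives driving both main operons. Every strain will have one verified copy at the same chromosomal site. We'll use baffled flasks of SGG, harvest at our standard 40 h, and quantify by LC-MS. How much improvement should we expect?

Best answer: Most people would ask about copy number or insertion position, but your single copies at a common site take care of that. I'd look instead at using one established setting for things built differently. Each may have its own optimum, and whichever lies farthest from your choice gets marked down.

Gene-finding software has this problem. Programs learn from known genes supplied with some surrounding DNA, and for unknown reasons the customary length hurts one program while barely affecting another.

Your customary setting is 40 h, which sits right in the native cluster's peak. The engineered strains may be nowhere near theirs, so you could see no gain, or a loss, and throw out your best producer.

Although ermEp1 derivatives are called constitutive, they can move the start of pamamycin production from about 12 h to about 24 h, with product sometimes still rising on day four. The evidence is narrow, and late transcription is only the probable explanation.

Follow triplicate cultures every 12 h to at least 96 h, with extra samples between 12 and 30 h, and rank each strain at its own maximum. Alongside, use promoter reporters, corrected for background and dry biomass, to separate when a promoter works from how strongly. Test operon balance too, by including a strong promoter paired with one of roughly native strength, which can outproduce two strong ones.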